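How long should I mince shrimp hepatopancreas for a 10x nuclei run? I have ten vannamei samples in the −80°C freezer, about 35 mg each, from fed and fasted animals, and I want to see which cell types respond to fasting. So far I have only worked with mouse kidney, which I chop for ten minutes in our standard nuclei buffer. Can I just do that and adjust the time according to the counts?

A low count could fool you into chopping longer when you had actually destroyed the nuclei. Frozen hepatopancreas sheds them as it thaws in buffer, and the Tween-20 in a standard recipe can then make them unusable. Drop the frozen piece into cold salt-Tris with no detergent. Give it one minute with scissors and one minute of pipetting, skip any incubation, and strain at 40 µm followed by 20 µm. This rests on qualitative observations, so stain a practice preparation. Blebbing calls for gentler handling, and only trapped nuclei justify more chopping.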